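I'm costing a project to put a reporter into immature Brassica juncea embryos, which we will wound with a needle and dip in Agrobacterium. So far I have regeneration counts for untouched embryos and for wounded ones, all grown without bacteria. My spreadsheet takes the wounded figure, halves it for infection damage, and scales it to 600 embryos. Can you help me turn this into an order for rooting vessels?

Replace the halving with a measurement before you order. Inoculation often costs shoots, but it does not always do so. In immature camelina embryos it can raise the yield after pricking a little over twofold, even though it makes no apparent difference without pricking. This is tentative even for camelina, so your mustard needs its own figure.

Prepare five groups: untouched, wounded, inoculated, wounded and inoculated, and wounded with a bacteria-free dip. Allow at least three dishes of 20 embryos apiece. If material runs short, protect the wounded and inoculated group, because neither single treatment can predict it. Wound immediately before dipping, give every group the same antibiotic to clear Agrobacterium after co-cultivation, and omit plant selection.

Work out adventitious shoots per starting embryo in each dish. Check whether wounding changes the response to inoculation, and use the bacteria-free dip to assess handling effects.

Your unselected shoot demand is 600 times the combined yield. Divide by shoots per vessel, and recount at elongation. If production will use selection, cost that from a separate selected pilot with PCR screening.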